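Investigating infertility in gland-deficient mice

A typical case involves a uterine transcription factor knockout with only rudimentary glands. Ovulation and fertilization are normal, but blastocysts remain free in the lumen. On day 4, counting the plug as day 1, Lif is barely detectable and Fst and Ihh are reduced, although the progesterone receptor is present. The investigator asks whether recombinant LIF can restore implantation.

Schedule LIF by the state of the uterus. Weak progesterone signaling can postpone receptivity, making the conventional day 4 dose misleadingly ineffective. Determine when Ihh, Hdc, Fst and Ltf reach day 4 control levels, then inject 50 µg intraperitoneally and assess attachment the next day alongside vehicle-treated mutants. Day 5 is a reasonable starting point, though supported by only one line. Attachment does not guarantee normal decidualization. To test whether longer priming restores it, induce diapause by day 4 ovariectomy and subsequent daily progesterone, reactivating with estradiol and LIF on day 9.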